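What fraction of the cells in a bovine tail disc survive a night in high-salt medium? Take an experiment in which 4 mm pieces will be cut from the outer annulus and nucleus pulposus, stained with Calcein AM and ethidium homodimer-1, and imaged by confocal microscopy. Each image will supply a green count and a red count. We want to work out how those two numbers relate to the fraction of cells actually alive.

Let a field contain L living and D dead cells, of which fractions p and q take up their stains. Unstained cells go uncounted, so

reported viability = 100 × green/(green + red) = 100 × pL/(pL + qD).

This matches the true percentage when p equals q. In directly stained bovine outer annulus, p is tiny while damaged cells still turn red. The red term dominates, and healthy tissue reads only a few percent alive.

Counting more fields leaves p unchanged. A killed control has L = 0, so it gives zero whatever p is. Only tissue known to be alive exposes a small p.

The method must therefore recover the missing green cells and include a living reference. Collagenase pretreatment does the first, bringing healthy outer annulus to about 90%, and it also helps in the nucleus, which already stains well.

For the salt experiment, incubate all pieces in 1 mg/mL Collagenase P in serum-free high-glucose DMEM for 1 hour at 37°C before staining. Process fresh live and killed pieces from both regions identically, and measure the salt-treated tissue against its own region's controls.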